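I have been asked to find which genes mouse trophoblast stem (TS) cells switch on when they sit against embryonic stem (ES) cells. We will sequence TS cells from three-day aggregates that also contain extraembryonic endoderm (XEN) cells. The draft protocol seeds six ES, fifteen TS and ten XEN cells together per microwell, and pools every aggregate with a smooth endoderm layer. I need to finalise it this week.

I could end up sequencing TS cells that never bordered ES. XEN grips ES harder than TS does, so ten cells may wrap the ES cluster early, producing a smooth layer with TS stranded outside. About five should leave TS somewhere to attach. Before sequencing, I will seed four, five, seven and ten XEN cells, changing nothing else, and stain each lineage on days 1 and 3. Labs report mixed outcomes, so I need this check. I will pool only aggregates with ES–TS contact and XEN around both.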